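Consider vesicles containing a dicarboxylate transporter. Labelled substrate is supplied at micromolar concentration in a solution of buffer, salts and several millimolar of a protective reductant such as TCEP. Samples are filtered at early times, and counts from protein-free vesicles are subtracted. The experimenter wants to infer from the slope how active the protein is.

The slope reflects both the amount of working protein and its occupancy by substrate. At substrate concentration S, the rate is v₀ = Vmax·S/(Km + S).

Now let an additive at concentration I compete with inhibition constant Ki. Empty, substrate-bound and additive-bound transporters have relative weights 1, S/Km and I/Ki. Hence v = Vmax·S/(Km(1 + I/Ki) + S), and

v/v₀ = (Km + S)/(Km(1 + I/Ki) + S).

For S well below Km, this approaches 1/(1 + I/Ki). A hypothetical Ki of 0.2 mM then leaves about 4% of activity at 5 mM additive. Reading that slope directly would condemn healthy protein.

Size matters only through Ki. TCEP has three flexible carboxylates, and a suitably spaced pair may suffice for binding. Therefore measure v₀ without it, titrate it at fixed pH, sodium and potassium, and work where v/v₀ stays at one. Start with at most 0.5 mM, or substitute β-mercaptoethanol.

TCEP's mechanism is unsettled, and inhibition may be steeper than this model predicts. Check for rescue by extra substrate before fitting Ki.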